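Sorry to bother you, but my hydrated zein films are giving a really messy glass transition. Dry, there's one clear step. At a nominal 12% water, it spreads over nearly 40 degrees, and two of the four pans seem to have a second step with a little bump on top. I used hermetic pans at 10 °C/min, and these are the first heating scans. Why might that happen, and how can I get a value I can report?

My best bet is unevenly distributed water, with physical ageing adding the bump. Zein's Tg falls steeply with moisture, so a few percent difference within or between pieces can smear the step or split it in two. Near 12% water, Tg is also close enough to room temperature for stored films to relax, giving an endothermic overshoot on first heating. Film shrinking or settling in the pan is a third possibility, especially if the feature is irregular.

The quickest check is to reweigh your four pans and, if they haven't lost mass, rerun them. Heat to about 20 °C past the transition, staying below roughly 100 °C if you can, cool to −20 °C, and reheat twice, all at 10 °C/min. Ageing and movement should disappear after the first heat. Uneven water tends to give gradual sharpening, or different Tg values between pans. A rising Tg with falling mass means a leak.

For the next batch, dry the films thoroughly under vacuum to remove any casting solvent, then condition them to constant mass over saturated salt, allowing a week or two. Sodium chloride (75% RH) and potassium chloride (84%) are sensible starting points. Seal 5 to 10 mg of flat discs quickly and rest the pans overnight. After scanning, pierce each lid and dry to constant mass at 105 °C, so every Tg has its own measured water content.

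Report the second heating midpoint as a mean and standard deviation from at least three pans, with the transition width, water content and thermal history. Agreement within 1 to 2 °C between second and third heats is good evidence that the sample is stable. A width of 15 to 20 °C is ordinary for a protein.

If the bump still interferes, use the reversing signal from modulated DSC. If two steps persist after conditioning, suspect real phase separation, particularly if you added plasticiser, and report both.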